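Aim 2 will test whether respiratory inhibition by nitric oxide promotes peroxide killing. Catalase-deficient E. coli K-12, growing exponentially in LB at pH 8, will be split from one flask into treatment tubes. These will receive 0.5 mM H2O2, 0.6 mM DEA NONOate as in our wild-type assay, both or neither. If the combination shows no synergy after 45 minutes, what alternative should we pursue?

Colleague's comments: Differences in growth phase often confound killing assays, but splitting one culture excludes them. Consider instead that you are probing a sensitive target with a dose meant for a less sensitive one, now deleted. Beyond saturation, extra reagent contributes only its other effects, and these may oppose the one under study.

You are supplying about twenty times the donor needed to stop respiration. So much nitric oxide also defends cells against peroxide, possibly by making iron unavailable. With no catalase inhibition to outweigh that defence, synergy will probably be slight or absent, and you might abandon a correct hypothesis.

Write in a downward titration, and preferably run it first. Lead with 0.06 mM donor and 0.5 mM H2O2, then compare 0, 0.06, 0.15 and 0.6 mM donor at 0, 0.25, 0.5 and 0.75 mM H2O2. Assess synergy separately at each pair, without requiring it to increase with donor dose.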